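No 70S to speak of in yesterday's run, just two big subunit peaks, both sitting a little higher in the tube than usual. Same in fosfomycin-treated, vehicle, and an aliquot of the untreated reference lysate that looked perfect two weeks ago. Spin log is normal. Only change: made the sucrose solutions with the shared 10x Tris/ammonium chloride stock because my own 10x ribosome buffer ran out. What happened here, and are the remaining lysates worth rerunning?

Your gradients almost certainly lacked magnesium. Your ribosome buffer supplies it, but a Tris/ammonium chloride stock probably doesn't. Without it, 70S ribosomes dissociate during the spin, and the subunits loosen and sediment more slowly, which explains why both peaks sat higher. The reference lysate failing too puts the fault in the gradients and says nothing about fosfomycin.

Yes, the remaining lysates are worth rerunning. They never met those sucrose solutions, so they should be fine if they were made in your own buffer and kept at −80°C.

Check the shared stock's recipe, then remake both sucrose solutions with your usual buffer, typically 20 mM Tris pH 7.5, 100 mM ammonium chloride and 10 mM magnesium acetate or chloride, plus your normal reducing agent. If everything else matches, you can rescue the leftover solutions with 1 mL of 1 M magnesium stock per 100 mL. Check the ammonium chloride concentration too, since a high-salt wash stock also promotes dissociation.

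Thaw the samples on ice and include the reference again, running it first if the treated material is scarce. You should see the 70S return and the subunits move back to their usual positions. If they don't, compare a fresh lysate to check for storage damage. Leave yesterday's traces out of any quantification.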